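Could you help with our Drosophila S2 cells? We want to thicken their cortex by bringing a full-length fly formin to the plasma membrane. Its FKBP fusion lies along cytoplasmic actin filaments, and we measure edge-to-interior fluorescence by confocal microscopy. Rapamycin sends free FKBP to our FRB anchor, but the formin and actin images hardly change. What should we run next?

Free the formin from actin first, because rapamycin can only capture molecules that reach the anchor. Give 500 nM latrunculin A together with 1 µM rapamycin, checking every minute. When actin foci have formed and the formin outlines the cell, at roughly 15–20 minutes, rinse three times within three minutes. Use latrunculin-free medium at culture temperature with 1 µM rapamycin, and leave it on. Film straight away, as filaments return within minutes. These settings rest on limited experience with DAAM1, so adjust them for fly cells by watching those two signs.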